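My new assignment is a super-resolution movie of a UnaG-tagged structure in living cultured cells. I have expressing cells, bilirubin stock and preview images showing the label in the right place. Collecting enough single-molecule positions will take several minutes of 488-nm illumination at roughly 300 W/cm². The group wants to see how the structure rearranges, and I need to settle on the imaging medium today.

My instinct is to keep it aerated, since UnaG blinks through photo-oxidation and cells need oxygen. But that would give brief, dim events and eventually freeze the cells. Scavenging preserves blinking, slows off-switching roughly fivefold, yields more photons and protects against this light. So I will add 560 µg/mL glucose oxidase, 400 µg/mL catalase and 0.3–1 µM bilirubin just before imaging, in phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES, pH 8. Survival evidence covers only Cos7, so I will compare movement and viability with unilluminated cells for several hours.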